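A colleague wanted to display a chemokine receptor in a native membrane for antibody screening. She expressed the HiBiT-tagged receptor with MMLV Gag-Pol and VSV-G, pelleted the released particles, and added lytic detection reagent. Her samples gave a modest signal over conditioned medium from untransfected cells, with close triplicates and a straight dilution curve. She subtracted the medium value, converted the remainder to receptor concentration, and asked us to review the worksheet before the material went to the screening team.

The worksheet does not yet show that any receptor is present. MMLV particles bearing VSV-G can produce lytic assay signal even when nothing in them is tagged, and her medium blank cannot reveal this because it lacks those particles. Close triplicates and proportional dilution are expected of that background as well. For a poorly incorporated receptor, it might explain the whole result.

We recommend repeating production with about three independent preparations carrying untagged receptor, pelleted exactly like the tagged material. She should measure p30 in each, then assay all of them together with buffer and standards, undiluted and diluted tenfold and a hundredfold.

Using buffer-corrected values in the linear range, she should multiply the untagged signal by the ratio of tagged to untagged p30 input and subtract the product from the tagged signal. The remainder earns a concentration only if it exceeds three standard deviations among the untagged preparations at that input. Anything smaller is undetected above particle background. A narrow pass calls for a receptor immunoblot before screening begins.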